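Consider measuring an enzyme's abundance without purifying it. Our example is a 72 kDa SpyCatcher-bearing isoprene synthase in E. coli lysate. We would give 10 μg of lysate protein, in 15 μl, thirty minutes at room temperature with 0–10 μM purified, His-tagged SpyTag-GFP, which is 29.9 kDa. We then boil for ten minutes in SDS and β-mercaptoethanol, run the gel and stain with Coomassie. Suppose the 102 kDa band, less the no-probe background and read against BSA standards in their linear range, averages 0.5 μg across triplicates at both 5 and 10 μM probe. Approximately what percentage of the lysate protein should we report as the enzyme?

Counting a protein by gel shift relies on a complex that has known stoichiometry, forms completely and survives sample preparation. SpyTag and SpyCatcher form a one-to-one isopeptide bond that withstands boiling, SDS and reduction, and the reaction works in lysate as well as with purified proteins. Here, 0.5 μg of a 102 kDa adduct is about 4.9 pmol, or 0.33 μM, so the probe is in roughly fifteenfold and thirtyfold excess. Coupling normally takes minutes at these concentrations, and equal yields at 5 and 10 μM indicate that accessible SpyCatcher has been used up. Misfolded SpyCatcher would be missed, but nothing suggests a large unreactive fraction.

The probe could itself contribute material near 100 kDa, which a no-probe blank would not remove. The reactions contain about 2.2 and 4.5 μg of probe, so a single impurity would need to make up over a fifth of the lower dose to explain the band. It would also double with the dose, whereas the band stays constant. The same argument weighs against aggregates and nonspecific attachment, and boiling in SDS disrupts noncovalent complexes anyway. E. coli has no natural covalent partner for SpyTag, so appreciable inflation is unlikely.

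Calibration against BSA assumes similar dye binding per unit mass. The adduct is an ordinary, unglycosylated protein made of globular domains, so this is a reasonable approximation, although differences in composition can shift the result by some tens of percent. The stain does report the whole adduct, so the probe's share of the mass must be removed.

The enzyme accounts for 0.5 × 72/102, or about 0.35 μg, of the original 10 μg of lysate protein. With the whole reaction loaded, the SpyCatcher-bearing enzyme should be reported as approximately 3.5% of lysate protein, on a BSA-equivalent basis.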